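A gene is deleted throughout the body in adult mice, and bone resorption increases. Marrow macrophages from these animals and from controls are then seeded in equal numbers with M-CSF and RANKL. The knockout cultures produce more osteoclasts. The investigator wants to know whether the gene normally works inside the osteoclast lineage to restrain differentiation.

**1. How do you delete the gene after isolation?**
Give macrophages from undosed floxed CreERt2 mice 4-hydroxytamoxifen or vehicle, verify deletion, then add RANKL. From their treated-minus-vehicle difference, subtract that of Cre-negative cells.

**2. Why are the original cultures insufficient?**
Conditioning inside the mutant animal can persist in defined medium and could explain the entire increase. How often this happens is unknown.

**3. How do you interpret the outcome?**
A reproduced increase supports an intrinsic role. Its clear absence favours other cells, although culture can miss early or environment-dependent roles.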